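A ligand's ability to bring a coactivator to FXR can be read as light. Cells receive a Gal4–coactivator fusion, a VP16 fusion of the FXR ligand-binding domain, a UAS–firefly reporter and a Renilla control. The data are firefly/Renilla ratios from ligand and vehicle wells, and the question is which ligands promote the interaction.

Most people divide ligand by vehicle and read 1-fold as no recruitment. But induction requires both DNA tethering and coactivator binding, and Gal4 guarantees only the tethering. Coactivator binding is coupled to ligand binding and dimerization with RXR. If overexpressed FXR outnumbers endogenous RXR, it follows that even potent agonists can look inactive. That explanation is unproven, so test your cells with and without about 5 ng of unfused RXRα plasmid per 96-well transfection, balancing total DNA. Compare each mix with its own vehicle, then titrate to the lowest dose giving reproducible induction.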